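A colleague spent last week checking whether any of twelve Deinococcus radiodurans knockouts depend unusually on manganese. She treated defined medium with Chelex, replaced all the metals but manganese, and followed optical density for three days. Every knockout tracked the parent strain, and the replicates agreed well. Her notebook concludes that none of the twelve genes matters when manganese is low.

That conclusion is premature, because she replaced the iron, and a mere 1 µM can conceal a mutant's sensitivity to manganese scarcity. She should preculture and assay without manganese, iron or zinc, then return each at 1 µM, singly and together. Knockouts that trail the parent in the unsupplemented medium and recover with manganese are candidates, including any that iron also restores. Specificity then needs separate evidence, such as a larger defect in a background with impaired manganese import. Masking is not established in Deinococcus, so her iron-only cultures will be the check.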